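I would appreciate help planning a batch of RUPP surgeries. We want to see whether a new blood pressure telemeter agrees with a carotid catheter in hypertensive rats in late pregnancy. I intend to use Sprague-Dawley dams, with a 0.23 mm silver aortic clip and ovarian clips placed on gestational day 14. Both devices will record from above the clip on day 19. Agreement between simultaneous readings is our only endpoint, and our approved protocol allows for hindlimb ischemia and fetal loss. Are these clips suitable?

Yes, they suit this job.

The customary clip causes trouble when a conclusion depends on the restriction being moderate or limited to the uterus. In dams prepared like yours, downstream aortic flow falls by roughly 85% just after placement, and the hindquarters share in that loss. Someone who needed an initial 35–40% reduction would have to calibrate a wider gap, and someone who needed normal leg perfusion would have to leave the aorta open.

Your only endpoint is agreement between two devices reading the same pressure. The surgery just has to supply hypertensive pregnant animals, and the 0.23 mm clip does that regardless of why flow first falls so far. Your protocol already accepts the costs to the hindlimbs and the litter. A wider clip might fail to raise pressure, which is the one thing you need from it.

Here is how I would run the work.

1. On day 14, place the aortic and ovarian clips by your standard procedure, with the approved anesthesia and analgesia.
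2. Include sham-operated dams, so that you can confirm the pressure rise and test the telemeter at normal pressures too.
3. Examine the animals at least daily for pain and hindlimb weakness. Surgeons report occasional paraplegia, so apply your humane endpoints promptly. Expect more than half of the litter to be lost.
4. On day 19, zero and calibrate the catheter system, let each dam settle, and record from both devices at once, above the clip as planned.
5. Calculate telemeter pressure minus catheter pressure for each dam. Report the mean difference and limits of agreement, and look for any change in the difference at higher pressures.
6. Give the clip dimensions in your report, and call the initial aortic restriction severe.

You can skip flow calibration and schedule the surgeries with the clips you have.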